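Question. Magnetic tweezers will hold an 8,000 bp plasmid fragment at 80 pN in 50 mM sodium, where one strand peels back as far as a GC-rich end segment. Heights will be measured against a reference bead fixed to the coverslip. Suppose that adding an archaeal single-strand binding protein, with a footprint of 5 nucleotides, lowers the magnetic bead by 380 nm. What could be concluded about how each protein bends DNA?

Model answer. Stage drift is the obvious concern, but the reference bead subtracts it. More important is that the length being measured belongs to a loaded chain with an unloaded one attached beside it. If anything fastens two such chains together, they divide the force, and each stretches less. The assembly shortens even though neither member has been reshaped.

Here the spare chain is the peeled strand, retained by its GC-rich end, and the possible fastener is the protein. This probably happens with some protein-coated DNA in optical traps. Pulling with a magnet leaves the mechanics unchanged, although whether this protein bridges strands is unknown. If it does, assigning 0.24 nm of bending to each of 1,600 proteins could greatly exaggerate their effect.

No conclusion about bending is justified until load sharing has been calculated and tested. Fit the bare strand's extension, x(F), to an extensible freely jointed chain. Typical values give x(80) − x(40) of about 0.60 − 0.55 = 0.05 nm/nt, or roughly 400 nm for this fragment. That is close enough to 380 nm to make coupling the leading explanation.

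Next, attach one strand to both bead and surface, digest its partner with an exonuclease, and check that the bare tether fits the model. Repeat at the same force, in the same buffer and at comparable occupancy. If the drop depends on the second strand, most of it should disappear. Assess bending only from the shortening that remains, measured at several forces.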